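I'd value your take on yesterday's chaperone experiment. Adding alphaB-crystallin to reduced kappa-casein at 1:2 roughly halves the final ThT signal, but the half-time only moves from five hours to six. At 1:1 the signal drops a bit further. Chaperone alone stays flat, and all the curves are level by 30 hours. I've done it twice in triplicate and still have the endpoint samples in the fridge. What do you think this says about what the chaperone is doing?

My best guess is that the chaperone holds some kappa-casein in soluble complexes while the rest forms fibrils at nearly the usual rate. AlphaB-crystallin is a known inhibitor here, and a lower plateau with similar timing fits sequestration. However, doubling it gains little, so some casein may escape capture, or part of the drop may come from poorer ThT binding to chaperone-coated fibrils or altered aggregates.

Your endpoints can separate these:

- Add chaperone at both ratios to casein-only fibrils and read promptly against a buffer addition. An immediate, comparable drop points to masking of the signal.
- Spin aliquots and run total, supernatant and pellet on reducing SDS-PAGE. More soluble casein supports sequestration, while unchanged pellets containing chaperone suggest coating. Start around 20,000 g for 30 minutes, checking that control fibrils pellet and chaperone alone doesn't. The proteins run close together, so include each separately.
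- Use TEM to look for fewer, shorter or clumped fibrils, especially if pelleting is poor. SEC of the supernatant can help identify complexes.

Do these soon, since cold storage can change the assemblies. Next time, titrate from 1:8 to 2:1 chaperone to casein, with a non-chaperone protein control such as ovalbumin. For now, you can say that it lowers the ThT plateau with little effect on timing. I wouldn't interpret the one-hour shift unless it clearly exceeds your run-to-run variation.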